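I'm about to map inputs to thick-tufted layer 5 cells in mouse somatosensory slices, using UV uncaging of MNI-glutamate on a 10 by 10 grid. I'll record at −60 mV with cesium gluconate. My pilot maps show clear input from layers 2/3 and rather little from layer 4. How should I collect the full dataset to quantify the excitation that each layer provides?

Add brief silencing of parvalbumin interneurons. Your flashes make them spike early, which seems to stop some presynaptic excitatory cells from firing, whatever your holding potential. Layer 4 may be especially undercounted. Avoid GABA-A blockers, which trigger epileptiform bursts. Express eNpHR3.0 across the grid in PV-Cre mice, and apply 593 nm light from 7 ms before through 60 ms after each flash, bright enough to abolish their evoked spikes. Take the silenced maps as your better estimate. Input may rise by roughly half, but data are scarce, so map each cell both ways and report ratios by layer.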